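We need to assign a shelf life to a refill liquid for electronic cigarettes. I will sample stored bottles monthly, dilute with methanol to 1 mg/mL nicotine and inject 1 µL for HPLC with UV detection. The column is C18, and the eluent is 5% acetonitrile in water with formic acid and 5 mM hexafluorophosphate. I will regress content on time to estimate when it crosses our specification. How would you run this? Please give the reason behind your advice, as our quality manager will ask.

A shelf life calculated straight from those runs could mistake changes in the chromatography for changes in the product, or miss a real decline in the scatter. Your combination of salt, solvent and load gives distorted nicotine peaks that vary between runs, so settle the assay before the initial time point.

I would put 20 mM ammonium hexafluorophosphate in the aqueous component, keep 5% acetonitrile, use 0.1% formic acid throughout and hold the column at 25 °C. Your 1 µL methanolic injection will then give a well-shaped peak with a retention factor of about 6. If you must keep 5 mM, either make samples and standards in mobile phase or inject 0.5 µL, accepting half the analyte on the column.

You can tell your manager that the distortion is known to occur, even with an injection below 0.1% of the void volume, and that each of those three changes prevents it. Why it occurs is unsettled. Low salt may stabilize different conformers of nicotine. Alternatively, the sample may overload the limited counterion, helped by methanol being a strong solvent that carries no salt. The advice rests on the remedies working and needs neither explanation to be true. Nor has 20 mM been shown to be the minimum or optimum.

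Before storing the bottles, overlay repeated injections of your highest calibrator in the chosen solvent and volume, and compare both shape and area. Follow with an equal load in mobile phase. If both groups are well shaped and steady, you are ready. If only the second is, dilute in mobile phase, or, failing that, raise the salt or cut the volume. If neither is, the diluent is not the only issue, although those last two adjustments remain the first to try. Check again after any alteration.

Once the 20 mM method passes, fix it for every time point, and fit the shelf life to those data alone.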